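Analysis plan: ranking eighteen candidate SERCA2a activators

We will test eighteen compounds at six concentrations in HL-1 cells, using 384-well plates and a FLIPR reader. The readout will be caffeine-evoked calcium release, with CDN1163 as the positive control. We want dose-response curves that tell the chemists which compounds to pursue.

Vehicle will be the reference for all scores, and every trace will yield both a height and a duration. Under these conditions, CDN1163 increases the peak while progressively lengthening half-decay from a few seconds to nearly a minute. A simple "percent of CDN1163" would conceal that the reference changes both.

1. Before screening, we will run one plate with vehicle and 1, 3, 15 and 50 µM CDN1163 to choose a control dose.

2. For all plates, cells will incubate for 2 h with compound and FLIPR Calcium 6, with DMSO matched at 0.1%. At 37 °C, we will record 10 s of baseline, add 10 mM caffeine, and sample every 2 s for 3 min.

3. Amplitude will be peak minus mean baseline. The score will be 100 × amplitude ÷ mean vehicle amplitude on that plate, and these scores will form the dose-response curves.

4. Half-decay will be the interval from the peak until fluorescence falls to baseline plus half the amplitude. Plotting it against dose will separate compounds that mainly raise the peak from those that also prolong the signal. We will assume neither pattern for a new compound.

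5. CDN1163 will qualify as a clean 100% standard only at a dose whose half-decay stays near vehicle. If the chemists need such a reference, we will first try a lower dose that still raises the peak, and check its decay. Failing that, it will simply show that each plate responds.

6. Hits will go to an NADH-coupled ATPase assay on cardiac microsomes, where potency can differ more than tenfold from that in cells. Slow decay alone does not show an off-target action, so hits with long tails will advance with the rest.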